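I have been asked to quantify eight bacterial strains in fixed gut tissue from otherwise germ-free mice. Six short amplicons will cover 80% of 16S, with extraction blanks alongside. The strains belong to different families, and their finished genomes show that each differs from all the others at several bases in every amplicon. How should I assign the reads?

Reagent contamination comes to mind first, but the blanks will let me recognise it.

I will be naming things from incomplete sequences, which fails when another candidate is identical in all the parts read. That is why six such regions uniquely identify only about 40% of unclustered Greengenes entries, and V4 about 21%: the database is packed with close neighbours.

My mice, however, hold only eight candidates, and every amplicon separates them. There is no rival whose differences could hide in the unread fifth, so the ordinary approach will do. I will use the eight strains' 16S sequences as the reference, sort reads into regions by primer, fit one abundance vector by maximum likelihood, and report each strain individually.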